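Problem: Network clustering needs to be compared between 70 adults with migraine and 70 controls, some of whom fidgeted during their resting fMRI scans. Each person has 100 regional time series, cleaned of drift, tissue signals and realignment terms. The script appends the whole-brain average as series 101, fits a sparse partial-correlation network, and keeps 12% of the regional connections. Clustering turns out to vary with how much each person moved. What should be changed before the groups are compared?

Fix: Delete series 101. Appending the global signal looks like controlling for it, but in graphical lasso it leaves motion relationships essentially unchanged. Instead, fit x = a + b·g + e for each region x, with g the whole-brain average, and estimate the network from the residuals e. Your density matters: graphical lasso alone is sensitive to motion at about 5–25% and becomes largely insensitive only above that.

Verify: Evidence is limited, so correlate clustering with mean framewise displacement before and after the change. Report both versions, since the regression can distort group differences.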